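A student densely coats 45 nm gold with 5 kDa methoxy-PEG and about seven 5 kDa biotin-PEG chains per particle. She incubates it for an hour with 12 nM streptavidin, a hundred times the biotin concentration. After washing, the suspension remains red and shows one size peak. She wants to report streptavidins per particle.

The two PEG lengths match. Why does that matter?

Neighbouring chains bury the scarce biotins, slowing association to perhaps 10²–10³ M⁻¹s⁻¹. Despite the excess, most particles probably remain empty.

What should she change first?

She should shorten the background to 3 kDa, letting biotin protrude.

How can she estimate loading?

She should compare initial, blank-corrected capture rates on biotin surfaces against a saturated, protruding-biotin reference, at equal particle concentrations and well below the transport limit. Assuming linear capture, loading is at most seven times the ratio of sample to reference.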